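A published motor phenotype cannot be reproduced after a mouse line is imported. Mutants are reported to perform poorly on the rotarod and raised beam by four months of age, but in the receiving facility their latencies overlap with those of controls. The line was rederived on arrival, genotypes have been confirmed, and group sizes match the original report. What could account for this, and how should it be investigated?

The likeliest explanation is a difference in testing, followed by genetic background and environment. Compare absolute control values with the published ones first: poorer controls suggest a procedural or background problem, while near-perfect scores in both groups suggest the tasks are too easy.

- Apparatus and protocol can hide a deficit. Match rod diameter, surface, acceleration, beam width, training and the handling of passive rotations. Count foot slips on intermediate and narrow beams, since these often reveal what latency misses. Mutants can sometimes crawl across as fast as controls walk, so also score each trial as walk, crawl or fail and compare the proportion walked at each width. This varies between lines, so check crawled against walked times on the same beam.
- Background may have changed if rederivation or later breeding used another substrain. Review the pedigree, run a SNP panel, use littermate controls, and backcross if necessary.
- The allele may have weakened despite a positive genotyping PCR. Measure expression and, where relevant, transgene copy number or repeat length. Obtain fresh stock if these have changed.
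- Enrichment, diet and the new microbiota can delay onset. Match husbandry where possible, account for sex and weight, and retest at six and nine months.

Start by requesting the original protocol and videos, while checking the line's characteristic pathology in a few mutants. Intact pathology points towards the assay, whereas reduced pathology points towards genetics or environment. If neither resolves it, exchange animals and test blind at both sites with larger groups. Published effects are often overestimates, so matching the original sample size may leave a replication underpowered.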